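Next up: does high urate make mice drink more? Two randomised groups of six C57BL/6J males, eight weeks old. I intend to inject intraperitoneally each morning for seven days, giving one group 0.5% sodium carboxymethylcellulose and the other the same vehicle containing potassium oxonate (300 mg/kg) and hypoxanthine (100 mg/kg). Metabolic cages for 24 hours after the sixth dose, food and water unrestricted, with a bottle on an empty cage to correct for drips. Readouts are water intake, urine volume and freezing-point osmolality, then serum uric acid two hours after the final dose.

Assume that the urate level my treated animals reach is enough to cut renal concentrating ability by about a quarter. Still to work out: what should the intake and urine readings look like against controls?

With water freely available, mice make up for a concentrating defect by drinking. If daily solute excretion stays about the same, urine volume varies inversely with osmolality, so three quarters of the osmolality means about four thirds of the volume.

Could the compounds shift these readings on their own, for instance as an osmotic load? A 25 g mouse gets 7.5 mg of potassium oxonate and 2.5 mg of hypoxanthine. That is about 0.04 mmol of potassium, against roughly 0.7 mmol a day from chow, and about 0.1 mOsm in all, against roughly 2–3 mOsm excreted daily. A few percent more solute cannot produce a change of this size, and it would nudge volume in the same direction anyway. A direct renal action would matter for proving that urate is the cause, but with the urate effect taken as given, I have no reason to expect one that cancels it. Injections, vehicle and cage stress are shared by both groups.

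Intake should rise by about the extra volume lost as urine. That will be a smaller percentage, because much of a mouse's water leaves by evaporation, and it will be the hardest difference to resolve with six per group.

Against controls, treated mice should therefore show urine osmolality about 25% lower (say 1,500 versus 2,000 mOsm/kg), urine volume about a third higher (roughly 1.6 versus 1.2 mL), and water intake roughly 10% higher, or around 0.4 mL more per day.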